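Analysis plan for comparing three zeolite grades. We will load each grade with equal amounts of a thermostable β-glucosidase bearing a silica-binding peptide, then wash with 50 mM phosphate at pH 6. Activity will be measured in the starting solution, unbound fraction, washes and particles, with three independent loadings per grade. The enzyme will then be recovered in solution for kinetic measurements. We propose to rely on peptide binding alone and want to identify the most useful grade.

Peptide binding will be used as proposed, with no crosslinking. Attachment needs reinforcement when a glycosidase must remain on zeolite even under conditions that release the peptide. In that setting, a brief cold treatment with 0.5% glutaraldehyde leaves about half of a tagged β-glucosidase removable, and 10% is the appropriate starting dose.

Here the enzyme is to be recovered in solution. Crosslinking would obstruct that step, and the peptide already withstands the pH 6 phosphate washes that come before it.

For each loading, binding yield will be calculated as washed-particle activity divided by starting activity. The unbound fraction and washes will be reported on the same basis. Enzyme will then be eluted with 1 M betaine at pH 6, in three five-minute rounds at room temperature. Recovery will be the total activity of the pooled eluates divided by starting activity, with activity remaining on the solid listed separately.

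We will report the mean and range for each grade and select the one with the highest recovery to supply the kinetic measurements.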